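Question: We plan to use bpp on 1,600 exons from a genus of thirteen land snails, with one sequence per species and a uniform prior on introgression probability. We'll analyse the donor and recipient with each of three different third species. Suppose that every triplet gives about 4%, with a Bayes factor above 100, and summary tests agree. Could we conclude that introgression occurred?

Best answer: Look at what those analyses have in common. All use a minimal sample and leave out the rest of the history. Checks that share a simplification can agree closely while concealing how much depends on it. In quantum chemistry, an excited ring's calculated aromaticity can pass internal diagnostics yet change with the method, for reasons not established. Your three-species model is that single method, so you'd risk calling a fragile result settled.

You could conclude only that triplets support the event. With single sequences, decisive support for a few percent can vanish or return as species and other events are added, even when triplets agree.

Run all thirteen species, plus sets of about five containing lineages involved in major gene flow elsewhere. Include exchange between sisters, which triplet summary tests miss. Fit each with and without those events, and claim introgression only if support survives throughout. If verdicts conflict, report it as unresolved, since the full run isn't necessarily right either.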